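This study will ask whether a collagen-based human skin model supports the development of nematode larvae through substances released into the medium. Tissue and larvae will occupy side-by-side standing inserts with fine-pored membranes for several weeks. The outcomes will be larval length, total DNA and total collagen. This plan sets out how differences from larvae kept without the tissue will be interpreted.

Most analysts would first compare the groups and assign any difference to soluble factors, reasoning that the membranes keep cells apart. That comparison shows only an effect of co-culture. In this system, cells can turn up in the larval insert and embed living larvae in cells and matrix, apparently without harming them. Contact is then possible, and total DNA and collagen include the incoming material. Findings differ from lab to lab, so we will check separation in our own setup before interpreting any outcome.

1. We will give the skin model's cells a stable genetic label that nothing else in the culture carries.
2. We will place some larvae beside the labelled tissue and others in separate wells beside cell-free gel.
3. Both groups will receive identical handling for the full duration, because a shorter run cannot show their condition at harvest.
4. Before any sample is digested, we will image larvae from both groups for the label, however healthy they look.
5. Marked cells on larvae beside the tissue will be recorded as failed separation.

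If separation holds, we will interpret group differences as contact-independent. If it fails, a soluble effect remains possible, but this layout cannot demonstrate it, and we will not credit the additional DNA or collagen to the larvae.

In that event, we will first try giving separately housed larvae filtered medium from the tissue, and see whether the developmental effect recurs. This excludes the tissue's cells by whatever route they travel. It also removes two-way signalling and may lose unstable factors, so an absent response will not rule out a soluble effect. We will not rely on smaller pores as a fix.

Any result released before the imaging is complete will be described as an effect of co-culture with contact not excluded.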